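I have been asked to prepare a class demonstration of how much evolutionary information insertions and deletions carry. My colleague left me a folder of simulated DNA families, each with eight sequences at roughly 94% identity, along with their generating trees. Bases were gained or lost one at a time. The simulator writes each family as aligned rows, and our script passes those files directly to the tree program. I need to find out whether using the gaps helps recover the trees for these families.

The natural plan is to run the likelihood with and without the indel model and take the difference at face value. Is there any reason I shouldn't?

There would be if ClustalW had built the columns. It tends to squeeze unrelated bases together, and a model that assumes homology and at most one insertion per column then explains them with false histories. Even at this identity, that can leave it slightly behind gaps as missing for topology, while it stays ahead on a score that includes branch lengths.

But my files go directly from the simulator to the tree program. Every column is homologous by construction, and my question concerns only these families. I have no need for a realignment step, so I will use the plain comparison.

1. I will confirm the gap lengths in the settings. A column-independent model counts a long gap as many events, but single-base changes suit it.
2. I will infer two trees per family with the same substitution settings, once modeling indels and once treating gaps as missing.
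3. For each treatment, I will record the fraction of topologies that match the generating tree.
4. From those fractions I will calculate 100 × (indel − missing) / max(indel, missing). A positive value favors modeling indels.
5. I will resample the simulated trees with replacement, keeping each pair of results together, and recalculate to get an interval.
6. I will assess branch lengths separately, scaling the inferred and true trees to a mean branch length of one before taking their branch score distance. Smaller is better.

I expect the indel model to come out ahead. If the interval lies above zero, I can tell the class that the gain is real, and I will label the slide as a result for true alignments with single-base indels.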